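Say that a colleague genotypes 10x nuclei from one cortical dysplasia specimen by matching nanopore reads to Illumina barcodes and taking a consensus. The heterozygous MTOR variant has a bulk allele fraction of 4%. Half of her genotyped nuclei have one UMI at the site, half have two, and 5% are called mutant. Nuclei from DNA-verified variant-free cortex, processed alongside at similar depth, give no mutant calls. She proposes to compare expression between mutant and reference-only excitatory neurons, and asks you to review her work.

Taking a consensus of barcode-matched reads is the usual approach, and its weakness is that, for MTOR in cortical dysplasia, it can label several times too many nuclei as mutant. The warning signs are a mutant fraction far above the bulk DNA prediction, or mutant calls in cells independently known to lack the variant. Either would call for higher read and UMI support thresholds.

Her figures show neither. The predicted fraction is 2 × allele fraction × mean(1 − 0.5^n), with n the UMI count at the site. One UMI gives a detection chance of 0.5 and two give 0.75, so her mean is 0.625. The prediction is thus 2 × 0.04 × 0.625, or 5%, which is what she calls. Her variant-free nuclei are also clean, and both observations apply to this very target and run.

There is no excess here to correct. She should keep her calls and thresholds as they stand and go ahead with the comparison within excitatory neurons.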